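An effect can vanish from view because the thing chosen to represent "nothing" has the same effect. That is the thread through today's reading.

One case concerned non-dividing yeast, which live longer when given L-serine. The mirror-image molecule can't meet their need for serine, so it gets used as a negative control. Give enough, though, and it prolongs life too, more weakly and without known explanation, shrinking L-serine's apparent advantage.

The other concerned testing oral products on cultured mouth cells. The artificial saliva used for extraction can itself drive up the inflammatory messenger IL-8 while the cells remain fully viable. The cause is unknown, but an irritant could go unnoticed against that background.

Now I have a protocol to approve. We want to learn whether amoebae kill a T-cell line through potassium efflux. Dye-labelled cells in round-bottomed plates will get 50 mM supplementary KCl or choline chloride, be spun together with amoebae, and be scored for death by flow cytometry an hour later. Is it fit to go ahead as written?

Once again, "nothing" is represented by a hefty dose of something. If that dose favours survival, only the treatment's excess over it will register. Choline chloride stands where the mirror-image serine and the saliva stood, and I could end up reporting little role for potassium when it has a large one.

I know that 50 mM choline chloride or NaCl prevents most amoebic killing of intestinal cells. I don't know that for T cells, and the mechanism is too uncertain to predict from. Nor can I pick the safer control in advance, since their ranking can change with cell type.

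I'll return the protocol with both controls included, and every chloride titrated twofold over roughly 1.5–50 mM. It also needs challenged wells without extra salt, parasite-free wells to exclude injurious doses, and a potassium sulfate series at half the molarity. I'll believe in selectivity if the two potassium salts halve killing at similar potassium concentrations, reliably below those needed for sodium or choline.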